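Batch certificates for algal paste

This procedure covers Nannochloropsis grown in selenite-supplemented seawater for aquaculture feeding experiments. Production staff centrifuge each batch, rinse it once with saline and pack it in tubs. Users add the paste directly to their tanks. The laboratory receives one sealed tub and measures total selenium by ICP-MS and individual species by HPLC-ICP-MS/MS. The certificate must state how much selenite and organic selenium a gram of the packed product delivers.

1. Confirm that the request concerns the whole product. When a result is meant to describe cell interiors, selenite left on surfaces by saline inflates it, and three centrifugal washes with 25 mM phosphate are appropriate. This certificate covers everything entering the tank, so selenite counts wherever it sits.
2. Mix the tub thoroughly and weigh out three portions as received. Liquid separates during storage, and each portion must represent both cells and liquid.
3. Proceed without further washing. Removing external selenite would understate the dose that users actually add.
4. Digest part of each portion for total selenium and extract the rest for speciation. Include blanks and spiked samples to reveal contamination or analytical losses.
5. Quantify the peaks, checking selenite by standard addition because salt can affect retention and response. Compare their sum with the total so that selenium left unaccounted for is visible.
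6. Report micrograms of selenium per gram of paste as supplied, together with moisture content. Users can then calculate their dose directly from the mass they weigh.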